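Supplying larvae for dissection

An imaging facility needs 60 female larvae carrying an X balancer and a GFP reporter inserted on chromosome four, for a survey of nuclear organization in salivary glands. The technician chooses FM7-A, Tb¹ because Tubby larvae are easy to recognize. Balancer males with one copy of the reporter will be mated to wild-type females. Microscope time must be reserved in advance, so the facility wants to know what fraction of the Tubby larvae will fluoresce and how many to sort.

The Mendelian answer of one half treats the balancer as a single chromosome. FM7-A is actually an X;4 translocation, so plan as follows.

1. Write out both pieces. Ts(1) carries Bar and Tubby. Ts(4) is an unmarked, complete fourth attached to the rDNA and roughly 25–30 X-tip genes. The exact breakpoints are uncertain.

2. Confirm that the parents can exist. The fathers are Ts(1)/Y; Ts(4)/GFP. Making them homozygous for GFP would remove their only X tip and kill them.

3. Identify the wanted class. Fluorescent daughters normally lack Ts(4) and live with one X tip. Consider whether that deficiency would itself compromise the imaging.

4. Make a provisional estimate. If t is the share of Ts(1) sperm carrying GFP, and v is the survival of fluorescent daughters relative to their sisters, the fluorescent fraction is p = tv/(tv + 1 − t). With t = v = 0.5, obtaining 60 means sorting 180 female larvae.

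5. Measure the fraction in a pilot. This matters most for the booking, because survival to the dissection stage is uncertain and t is unmeasured. The rDNA on Ts(4) might pair with the Y and send GFP mostly to sons. Score each sex separately at the intended age.

6. Scale from the lower confidence limit of p. If that limit were 0.15, the facility would plan on 60/0.15 = 400 female larvae.

7. Change balancers if the yield or genotype is unsuitable. Use an FM7c with a distinguishable fluorescent label, then make the reporter chromosome homozygous to eliminate hidden Ts(4).

8. Verify the stock. Mate balancer females to males homozygous for a recessive fourth-chromosome marker, and backcross the balancer daughters. An intact balancer gives the marker phenotype in about half its balancer sons. The translocation gives essentially no such sons, although marked balancer daughters appear.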